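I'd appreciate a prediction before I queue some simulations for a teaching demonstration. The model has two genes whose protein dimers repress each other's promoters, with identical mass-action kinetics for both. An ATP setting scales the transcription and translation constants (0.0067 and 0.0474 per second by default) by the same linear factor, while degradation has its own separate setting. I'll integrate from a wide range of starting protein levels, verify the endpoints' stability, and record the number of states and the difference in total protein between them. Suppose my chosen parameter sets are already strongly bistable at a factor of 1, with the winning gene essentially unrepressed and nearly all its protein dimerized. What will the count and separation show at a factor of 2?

The ATP factor enters twice. Doubling transcription doubles the winning gene's steady-state mRNA, and doubling translation doubles the output of each message, so with degradation fixed, protein synthesis rises fourfold.

Could that upset the switch? The losing gene gains the same synthetic capacity, but it also faces at least roughly four times as much repressor dimer. It therefore stays low, and the winner stays essentially unrepressed. You should still find two stable, mirror-image states, with an unstable symmetric state between them that exactly equal starting conditions can land on.

The separation, measured as one gene's total protein in its high state minus that in its low state, should grow about fourfold, provided your degradation step removes dimers as well as monomers. Dimerization then just redistributes the protein. Check that reaction in your model, because if only monomers decay, it is the monomer level that rises fourfold, and your dimer-dominated total rises nearly sixteenfold. Record each gene separately, since the sum over both is identical in the two states.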